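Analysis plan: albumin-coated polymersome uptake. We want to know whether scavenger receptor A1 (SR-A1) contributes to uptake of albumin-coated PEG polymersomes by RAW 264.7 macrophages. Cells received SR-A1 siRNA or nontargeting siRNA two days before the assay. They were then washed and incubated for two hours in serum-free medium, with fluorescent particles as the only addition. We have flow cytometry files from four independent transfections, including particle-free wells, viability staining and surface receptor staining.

The primary analysis will directly compare coated-particle uptake between knockdown and control cells.

That comparison would be insufficient if the receptor were blocked with saturating fucoidan. In serum-free RAW 264.7 cells, fucoidan can increase uptake of protein-free polymersomes, so its effect on coated particles must be judged against its effect on bare ones. Here the receptor is depleted by siRNA and no well receives fucoidan. No adjustment for that enhancement is needed, and the nontargeting control accounts for transfection itself.

1. We will gate on live single cells and confirm reduced surface SR-A1 and comparable viability.
2. We will subtract the matching particle-free median from each sample's median fluorescence.
3. We will divide the knockdown value by the control value within each transfection.
4. We will test the four log ratios against zero and report the geometric mean ratio with its 95% confidence interval.

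A ratio reliably below one will support a contribution from SR-A1. A ratio near one will be interpreted in light of how much receptor remains.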